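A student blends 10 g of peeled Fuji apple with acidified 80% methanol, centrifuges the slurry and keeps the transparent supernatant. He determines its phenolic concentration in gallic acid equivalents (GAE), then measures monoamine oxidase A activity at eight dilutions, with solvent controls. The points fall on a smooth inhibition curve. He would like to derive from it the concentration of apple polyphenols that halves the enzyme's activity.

Such a curve arises from everything that stays dissolved during extraction. Methanol precipitates many proteins, but apple thaumatin-like protein persists, probably because tissue water dilutes the solvent and disulfide bonds stabilise the protein. This protein fraction itself inhibits monoamine oxidase A.

Let G be the phenolic concentration and r the moles of protein per mole of GAE. Every well then contains protein at rG. Dilution leaves r unchanged, so no dilution series can distinguish the two inhibitors.

Let C be the crude IC50, P the protein IC50 and F the polyphenol IC50. If the doses act additively, half inhibition occurs when

rC/P + C/F = 1.

The protein's share is rC/P, and C equals F only if that share is negligible. Additivity may fail, however, so F must be measured after removing the protein. The procedure follows.

1. Detect the protein. Run extract from 20–35 mg of flesh on reducing 15% SDS-PAGE, with a sample-buffer control. Expect a Coomassie band near 33 kDa, whose identity requires mass spectrometry.

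2. Obtain r from Bradford and Folin–Ciocalteu assays, taking about 26 kDa as the protein's mass. Check Bradford against band intensity, because polyphenols interfere.

3. Separate by size. Apply 1 mL to a 120 mL Superdex 75 column at 1 mL/min in 20 mM Tris-HCl, pH 7.8, containing 100 mM NaCl. Follow 280 nm and collect protein near 0.6 column volumes.

4. Recover the resin-binding polyphenols near 0.9 and 1.3 volumes. Inject 1 mL of 1 M NaOH for the rest, neutralising quickly to limit degradation.

5. Establish that these pools lack the band, and redetermine GAE.

6. Measure C, P and each pool's F against matched buffers, giving P in protein units and F in GAE.

These expectations rest on one cultivar in vitro, so the student's own gel matters. Bound polyphenols may also contribute to P.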